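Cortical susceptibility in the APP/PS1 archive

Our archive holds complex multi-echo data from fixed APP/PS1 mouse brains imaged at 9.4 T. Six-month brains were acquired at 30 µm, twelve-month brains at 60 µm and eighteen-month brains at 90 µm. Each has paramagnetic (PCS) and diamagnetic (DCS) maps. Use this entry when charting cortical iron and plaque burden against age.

These maps come from DECOMPOSE-QSM, which fits both components to each voxel's signal. Most plaques are mainly diamagnetic and under 70 µm wide, so large voxels probably dilute them and undersample their fields. Expect coarsening to lower |DCS| yet raise PCS, which here would mimic iron accumulating with age.

1. Denoise the complex data and keep echoes at about 3–15 ms, because later ones are noisy.
2. Crop the 30 µm k-space to 45, 60 and 90 µm at a fixed field of view, so that identical tissue is seen at each size.
3. Repeat unwrapping, background removal, per-echo inversion and decomposition, with kernels fixed in physical units. Averaging finished maps misses reconstruction bias.
4. Plot net susceptibility, |DCS|, PCS and |DCS|/(|DCS|+PCS) against voxel size in matched cortex, excluding vessels and artifacts. The evidence is too thin for a standard correction.
5. Reprocess every brain at 90 µm before comparing ages, so that resolution no longer tracks age.
6. Check against amyloid and ferritin stains, because neither component is specific and 90 µm misses most plaques.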